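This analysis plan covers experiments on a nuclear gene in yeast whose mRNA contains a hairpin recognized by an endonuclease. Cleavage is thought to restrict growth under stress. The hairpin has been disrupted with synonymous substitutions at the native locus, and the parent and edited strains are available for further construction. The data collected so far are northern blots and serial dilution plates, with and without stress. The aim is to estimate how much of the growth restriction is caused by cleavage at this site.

Loss of the cleavage band will not be enough to validate the allele. Synonymous changes can create a splice acceptor which, given an upstream donor, feeds the transcript into spliceosome-mediated decay. Rescue would then understate the role of cleavage even with cleavage fully blocked. The central test is therefore the comparison of alleles in steps 2 and 4.

1. We will scan the edit and its flanks for a new pyrimidine followed by adenine and guanine, especially after a pyrimidine-rich tract and downstream of a donor and plausible branch point. Cryptic donors in coding sequence count. Any redesign will avoid such motifs.

2. We will delete a few codons in frame at the hairpin tip and verify that the shortened protein functions. If the two alleles disagree, estimation will wait until we know why.

3. We will run RT-PCR from upstream of the donor to beyond the edit and all native acceptors, including a nuclear exosome mutant to expose unstable products. Unexpected products will be sequenced. Northern blots will separately confirm loss of cleavage.

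4. We will disable the donor in the parent, substitution and deletion strains and grow all six together. Added splicing is indicated if the substitution rescues less than the deletion, disabling its donor closes that gap, and the donor change alone does little. The deletion-plus-donor strain controls for lost native splicing and altered nuclear retention.

5. The estimate will come from an allele without new junctions. If neither has any and they agree, either will serve.

6. We will follow full-length RNA and both pathways' intermediates across stress strengths and times. Severe stress may require blocking both routes, and splicing-mediated decay can pause after salt shock and resume within an hour.

Support for this bias comes from one budding yeast gene, with decay inferred genetically. Its frequency is unknown and no correction factor exists, so magnitudes will come from our own growth rates.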